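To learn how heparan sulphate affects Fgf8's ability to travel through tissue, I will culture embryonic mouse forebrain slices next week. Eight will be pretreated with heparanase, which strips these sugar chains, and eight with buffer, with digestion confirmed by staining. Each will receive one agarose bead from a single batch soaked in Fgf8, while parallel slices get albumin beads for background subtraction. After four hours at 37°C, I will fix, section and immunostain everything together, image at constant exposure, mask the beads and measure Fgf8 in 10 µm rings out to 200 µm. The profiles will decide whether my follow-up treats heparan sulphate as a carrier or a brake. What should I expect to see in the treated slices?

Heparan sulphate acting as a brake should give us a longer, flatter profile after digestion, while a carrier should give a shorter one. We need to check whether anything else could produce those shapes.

A profile depends on its supply as well as its spread, and we plan to mask the supply out. Our beads begin with equal loads, but then spend four hours in different surroundings. Without chains to bind and protect it, Fgf8 might leave or break down faster, draining the treated beads. Releasing a brake could then produce a wide early gradient followed by a faint one, which we would mistake for losing a carrier.

That argument makes depletion a possibility without giving its speed. It took experiments to show that treated beads tend to fade substantially within four hours, while the surrounding signal can go from above control to barely visible. Support for that timing is limited, and depletion may explain only part of the loss.

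Our treated slices will probably look weak at four hours, but that would not decide the follow-up. We should add one-hour and two-hour fixations and quantify every bead's outer edge without saturation, comparing tissue profiles only where the sources still match.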